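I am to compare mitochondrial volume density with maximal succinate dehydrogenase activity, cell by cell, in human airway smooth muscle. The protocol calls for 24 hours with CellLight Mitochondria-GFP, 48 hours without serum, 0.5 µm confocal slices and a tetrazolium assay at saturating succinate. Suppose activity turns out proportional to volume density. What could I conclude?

I'll be reading function from organelles that already contain a reporter. If reporters interfere with their hosts, even a tidy relationship describes altered cells. MitoTracker Green would raise exactly that problem: 200 nM for 15 minutes can depress this activity after ample washing, even with an artificial electron carrier.

That objection requires a label that changes the rate. Mine is matrix-targeted GFP, which has no detectable effect in this cell type under this protocol. Its volumes exceed those from MitoTracker Red, but I am using a single label throughout.

I can therefore take the ordinary reading: cells richer in mitochondria have more enzyme capacity, with roughly constant capacity per mitochondrial volume. I'll follow the protocol, subtract the succinate-free slope, divide each rate by that cell's volume density, and describe the result as capacity under assay conditions.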